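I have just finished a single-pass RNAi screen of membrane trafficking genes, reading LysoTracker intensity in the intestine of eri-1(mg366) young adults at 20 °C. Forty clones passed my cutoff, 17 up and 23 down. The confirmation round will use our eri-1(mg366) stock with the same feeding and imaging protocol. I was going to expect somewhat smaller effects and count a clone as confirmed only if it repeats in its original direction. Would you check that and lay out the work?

Your plan is sound. A same-direction rule can discard real biology when hits move from an RNAi-enhanced strain into wild type, because the depth of silencing and the tissues affected both change, and a few effects may turn around. You are using eri-1(mg366) under the same conditions in both rounds, so neither changes systematically. This is straightforward replication.

1. Sequence the inserts of all 40 clones, and write down each expected direction before collecting new data.
2. Size the experiment for effects smaller than those in the screen. Clones that pass a cutoff on one measurement have, on average, been helped by chance, and that help will not recur.
3. Run at least three independent replicates on separate days, with fresh bacterial cultures and synchronized worms. Randomize plate positions.
4. Put empty vector in every batch, together with a clone known to change your stain, so that you can recognize a failed induction or staining run.
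5. Image young adults at fixed, nonsaturating settings and subtract the background. Note any clone that delays growth or damages the gut, since this can affect staining indirectly.
6. For each replicate, calculate log2(mean clone signal/mean empty-vector signal from that batch). Average these values and attach a confidence interval, counting independent replicates as your sample size.
7. Test each clone in its recorded direction, and control the false discovery rate across the 40 tests. Call those that pass confirmed and the others unconfirmed.
8. Report effect sizes from this new round, since the screen values are inflated by selection.

Real hits should keep their sign and shrink somewhat on average. False positives will scatter around zero, so some will land slightly on the other side, which needs no biological explanation. Take the confirmed clones forward as you intended.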